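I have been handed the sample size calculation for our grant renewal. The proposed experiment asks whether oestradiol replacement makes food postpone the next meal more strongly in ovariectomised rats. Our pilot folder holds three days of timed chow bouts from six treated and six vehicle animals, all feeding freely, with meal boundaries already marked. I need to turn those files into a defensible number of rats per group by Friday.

I need the right outcome before I can power anything. Interval divided by meal size is tempting, but rats often eat again before emptying, and the ratio also includes baseline waiting. If oestradiol merely shrinks meals, I could size the whole study around an artefact. My outcome should be the slope of interval on gut fullness.

1. I will reconstruct fullness for each rat, starting at zero after a long pause. With emptying dx/dt = −k√x, each bout begins at x_start = max(0, √(previous x_end) − k × gap/2)² and finishes at x_end = x_start + grams. The gap is the time since eating last stopped.

2. I need one k for both groups. A known clearance time T for x₀ grams would give k = 2√x₀/T. Lacking that, I will choose the value that best predicts held-out vehicle intervals.

3. I will pair every complete intermeal interval with fullness at its start. Light and dark get separate analyses, although fullness carries across the switch. The light phase will be primary, because the method is best supported there.

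4. I will fit `interval ~ fullness * group + (1 | rat)`, adding random slopes if estimable. The intercept represents baseline waiting, and the slope represents delay per gram. I will also compare predicted intervals at matched fullness.

5. I will check the line against a moving average and compare its prediction errors with the ratio's. Wide scatter is expected, and mean daytime control intervals should roughly follow 2√x/k.

6. Meal termination is a separate question, so I will use logistic regression of whether each bout ends its meal on fullness.

7. I will simulate studies using the pilot's fullness values, meal counts and variability, increasing rat numbers until the smallest worthwhile slope difference is detected 80% of the time. I will repeat everything at 0.5 and 1.5 times k and budget for the largest answer.

The proposal also needs an emptying measurement, because my fullness is only modelled and slower emptying could imitate greater sensitivity.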